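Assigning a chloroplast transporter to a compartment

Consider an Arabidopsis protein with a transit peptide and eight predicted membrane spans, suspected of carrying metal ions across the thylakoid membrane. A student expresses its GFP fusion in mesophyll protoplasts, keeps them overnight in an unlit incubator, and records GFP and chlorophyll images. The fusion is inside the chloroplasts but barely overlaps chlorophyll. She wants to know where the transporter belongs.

These images cannot settle the question. In darkness, import continues while thylakoid delivery can stall, leaving membrane proteins in the stroma.

Repeat the transfection and incubate half the cells under growth lights and half in darkness, both at 22 °C for 12 hours coinciding with the donor plants' daytime. Include a soluble stromal marker in each condition. If illumination brings the fusion onto chlorophyll, with a Pearson correlation of roughly 0.7, while the marker remains separate, assign it to thylakoids. Keep both plates, because how widely proteins share this light requirement is unknown.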